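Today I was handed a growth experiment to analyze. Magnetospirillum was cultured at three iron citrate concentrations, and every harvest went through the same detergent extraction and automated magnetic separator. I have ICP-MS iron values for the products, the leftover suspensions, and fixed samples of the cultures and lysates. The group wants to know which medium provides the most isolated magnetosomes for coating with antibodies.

I must first count stained cells in each culture and lysate to get the intact fraction, u. Identical treatment doesn't guarantee identical lysis, and the separator collects whole cells, whose iron may be mostly nonmagnetite. Ranking by ICP-MS could favor whichever culture resisted breaking.

I'll estimate the proportional excess as ku/[f(1 − u)], taking relative cell recovery k as 0–1 and magnetite's iron share f as 0.25–0.45. Ten percent intact could add up to about 45%. Since the medium can shift f, these bounds are tentative. I won't trust gaps within them, and I'll have products showing cells under the microscope disrupted, rewashed, and remeasured.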